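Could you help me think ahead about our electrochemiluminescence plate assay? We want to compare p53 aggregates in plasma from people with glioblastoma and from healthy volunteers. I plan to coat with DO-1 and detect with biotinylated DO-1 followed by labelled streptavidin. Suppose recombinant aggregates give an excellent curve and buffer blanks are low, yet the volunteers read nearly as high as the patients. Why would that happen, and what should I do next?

That pattern can occur when DO-1, which binds regardless of conformation, forms both sides of a plasma p53 sandwich. Its cause is not settled. Such a sandwich can count anything displaying two accessible copies of the epitope, so normal p53 dimers and tetramers may contribute. Alternatively, anti-mouse antibodies in plasma may connect the capture antibody to the detector. Neither possibility depends on the readout, and purified standards cannot reveal plasma background.

I would proceed as follows.

1. Keep the DO-1 coating and change the detector to biotinylated PAb240, which recognises an epitope uncovered by unfolding. This change matters most, as it separates glioblastoma patients from controls much better.
2. Allow for a smaller signal. Patient readings can fall around sixfold, though the factor on your reader may differ. Use recombinant aggregates to confirm that the reagents function.
3. Check both pairs on about ten patients and ten volunteers, with blanks. You could start with 20 µL plasma plus 80 µL diluent, but that recipe comes from digital bead assays, so check the dilution and titrate the detector on your plates. Compare the overlap between groups.
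4. If volunteers read high, retest a few with excess non-immune mouse IgG. Separately, test them in wells coated with an irrelevant antibody of the same isotype as DO-1.
5. If the IgG removes the signal, or the irrelevant coating reproduces it, improve blocking and repeat the comparison. If neither happens, native oligomers become more plausible, but size-fractionate the plasma before attributing the signal to them.

An occasional volunteer will still read high with PAb240, and the mixed pair does not exclude unfolded monomers, so a positive well alone does not prove aggregation. Plan the cohort around DO-1/PAb240, and retain DO-1 on both sides only if better blocking brings volunteers near the blank while separating them from patients.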